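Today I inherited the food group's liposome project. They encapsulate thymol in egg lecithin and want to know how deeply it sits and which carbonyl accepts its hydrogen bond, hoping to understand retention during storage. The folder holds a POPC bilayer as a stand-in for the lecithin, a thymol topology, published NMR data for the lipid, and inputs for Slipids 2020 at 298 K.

Both answers depend on where the carbonyls are, so I need to trust those first. The 2020 refit buys better headgroup and glycerol order at the expense of upper sn-1, and its esters end up side by side. A correct area would tell me nothing about that.

I will leave thymol out and run matched bilayers with the original and 2020 parameters. My first plot will show each ester's density separately. I want sn-1 deeper, with a gap larger than the uncertainty from block averaging.

Next I need S = ⟨3cos²θ − 1⟩/2, taking θ between each C–H bond and the normal, and separate mean absolute errors against NMR for each chain and the headgroup with glycerol. I must keep partner hydrogens apart, or I will miss false splittings above 0.02 at sn-1 C2 and C3.

I expect to adopt the original and flag its glycerol contacts as unreliable. Still, the ester offset is inferred from structure, and support covers only POPC near room temperature, whereas lecithin is a mixture. I will try thymol in both before naming a preferred carbonyl.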